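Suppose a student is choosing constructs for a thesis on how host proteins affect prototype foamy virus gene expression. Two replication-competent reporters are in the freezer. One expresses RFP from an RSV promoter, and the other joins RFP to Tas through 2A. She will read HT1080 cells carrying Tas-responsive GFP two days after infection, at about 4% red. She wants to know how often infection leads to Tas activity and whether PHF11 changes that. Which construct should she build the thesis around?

The choice follows from how a cell gets counted.

1. Of N cells, a fraction f is red. A share p of those is green, giving k = N × f × p double positives.
2. With the 2A construct, redness requires Tas production. Cells without Tas never enter the denominator, so p is high by design and cannot say how often infection becomes active.
3. The RSV construct imposes no such requirement. Its p is only about 0.1, although these cells are permissive.
4. Inhibition also registers differently. PHF11 cuts linked-marker titer roughly tenfold and leaves p high. With the RSV marker, titer drops about threefold and p about tenfold.
5. Binomial sampling gives p a variance of p(1 − p)/(Nf), so its relative standard error is sqrt((1 − p)/k). About 5% precision takes 400 double positives.
6. Rearranging gives N = k/(fp). She needs 100,000 RSV control cells, and about three million with PHF11.

She should use the RSV construct to measure how often that reporter virus activates, use the 2A construct to count active infections, and tabulate titer and green share for both.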